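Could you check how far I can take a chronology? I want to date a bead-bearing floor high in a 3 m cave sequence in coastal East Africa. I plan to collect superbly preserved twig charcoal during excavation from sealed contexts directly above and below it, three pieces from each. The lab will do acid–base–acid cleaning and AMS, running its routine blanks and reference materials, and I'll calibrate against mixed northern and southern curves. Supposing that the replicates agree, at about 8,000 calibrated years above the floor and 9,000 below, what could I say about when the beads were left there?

Radiocarbon in charcoal dates the growth of the wood, and twigs hold only a few years of growth, so their ages should lie close to the fires that charred them. Acid–base–acid cleaning removes carbonates and humic contaminants and is adequate for well-preserved charcoal this young. A mixed calibration curve suits your latitude, and the hemispheric offset is only a few decades anyway.

The main thing to consider in a cave is whether small objects have moved between layers. Here, sealed contexts, three agreeing dates on each side and the correct stratigraphic order make significant mixing unlikely.

You could therefore say that the beads were left on the floor between about 9,000 and 8,000 calibrated years ago, in the early Holocene. The lower samples give the earliest limit and the upper ones the latest. Report both with their 95% ranges, ideally in a simple stratigraphic model. The dates don't single out 8,500 years or imply a millennium of use, since a brief episode anywhere in that interval would fit.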